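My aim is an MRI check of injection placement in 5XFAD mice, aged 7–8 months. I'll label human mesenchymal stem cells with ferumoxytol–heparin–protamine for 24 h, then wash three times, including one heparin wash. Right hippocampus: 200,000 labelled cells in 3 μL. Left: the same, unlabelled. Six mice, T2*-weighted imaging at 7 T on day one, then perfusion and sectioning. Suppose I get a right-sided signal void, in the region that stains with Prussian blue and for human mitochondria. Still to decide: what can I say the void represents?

A T2* void reports a local magnetic field disturbance, so the question is what could produce one on the right alone. Ferumoxytol is superparamagnetic, and 200,000 cells carrying roughly a picogram or more of iron each provide ample contrast at 7 T. Plaque-associated iron, needle injury and the injected cell mass should be broadly similar on both sides, so the left hippocampus accounts for them.

Heparin and protamine do more than deliver iron. Their complexes can stick to cell surfaces and plastic, or pellet with the cells, allowing extracellular label into the syringe. However, the heparin wash loosens these complexes, and any remainder enters the same 3 μL deposit, so it still marks the injection. Residual heparin could also encourage bleeding, but after rinsing and resuspension the amount should be tiny. Fresh blood stains poorly with Prussian blue because its iron remains in haem, so bleeding would not explain the matching stain at day one.

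Host microglia and macrophages could take up iron from dying cells, particularly in an inflamed 5XFAD brain. For them to dominate the signal, much of the graft would have to die and be engulfed within about 24 hours. Some early death is likely, but extensive transfer generally takes days, and human mitochondrial staining in the same region supports the graft still being there. Even early uptake would occur at the deposit and would scarcely affect its apparent position.

The void can therefore be reported as the site of the ferumoxytol-labelled human cell deposit at day one, confirmed histologically, with most of the iron probably still in the transplanted cells. This is a valid placement check. It does not establish viability or cell number, and because blooming makes the void larger than the graft, its centre is a better guide to placement than its edges.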